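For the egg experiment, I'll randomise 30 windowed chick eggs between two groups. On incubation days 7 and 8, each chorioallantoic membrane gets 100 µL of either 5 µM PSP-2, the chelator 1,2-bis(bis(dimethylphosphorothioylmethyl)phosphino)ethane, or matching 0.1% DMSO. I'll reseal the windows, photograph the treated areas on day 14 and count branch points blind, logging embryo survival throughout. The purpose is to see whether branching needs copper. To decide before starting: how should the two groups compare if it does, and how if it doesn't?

Each application delivers 0.5 nmol of PSP-2, making 1 nmol per egg. As a neutral, membrane-permeable ligand, it can pass from the drop into the underlying cells, where the first question is which metal it captures. Loss of zinc or iron could also impair vessel growth. However, its soft phosphine and phosphine sulfide donors bind Cu(I) extremely tightly and have little affinity for zinc or iron in water. It would have to outcompete cellular ligands for those metals, which is unlikely at 5 µM.

The next question is how much copper it can reach before dispersing. A whole egg contains very roughly 0.5–1 µmol, hundreds of times the dose, so whole-egg depletion is impossible. Most of that copper is in the yolk, however, away from the application. A treated patch of roughly 50 mg containing 5–10 µM copper holds only 0.25–0.5 nmol, of which just part is exchangeable. Each dose is therefore on the right scale for local depletion.

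Circulating blood will eventually remove chelator and restore copper, allowing some recovery before day 14. Still, dosing falls within a period of rapid vascular expansion, and the final count reflects accumulated growth, so a deficit can outlast the chelation. Recovery could shrink the difference, but would have to be nearly complete to erase it.

If branching needs copper, the PSP-2 group should have fewer branch points per treated area than the DMSO group. If it does not, the counts should be similar. The experiment can proceed as planned, and reduced branching with comparable survival and healthy membranes would support a copper requirement. Similar counts would be less decisive, and would argue against that requirement only if local copper depletion were confirmed and an earlier time point also showed no deficit.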